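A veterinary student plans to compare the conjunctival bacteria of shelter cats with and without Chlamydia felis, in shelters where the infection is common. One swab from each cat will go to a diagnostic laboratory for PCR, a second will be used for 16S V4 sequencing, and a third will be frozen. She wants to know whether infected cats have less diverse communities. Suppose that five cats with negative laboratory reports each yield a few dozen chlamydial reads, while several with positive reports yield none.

Question 1. Should she erase the reads from the five cats as spillover from other libraries?

No. It is tempting to let the more sensitive diagnostic test overrule sequencing, but clinical sensitivity depends on what the swab collects as well as on the detection limit. In young women at high risk of chlamydia, 16S reads can expose Chlamydia trachomatis DNA that a clinical amplification test missed. That knowledge comes from a small set of human cases, and whether it extends to feline eyes is unsettled. She should therefore treat the five cats as leads to confirm.

Question 2. What exactly should she do?

She should record the diagnostic results and exclude any that are equivocal. Next, she should assign sequence variants with a reference that recognizes the organism, since an unsuitable database can leave its reads unnamed, and list all report-negative cats with chlamydial reads.

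The step that decides the matter is to extract DNA from each listed cat's frozen third swab, alongside extraction blanks, and run C. felis qPCR in triplicate, ideally against a target other than 16S. Sequencing the original library again would not provide independent evidence. The frozen swab does, because cross-talk between libraries cannot put DNA on it. Reproducible amplification with clean blanks supports changing the cat's label. Amplification in the blanks indicates contamination, and that batch cannot justify a change.

Question 3. Which cats go in which group?

Cats with positive reports stay positive even without reads, because 16S sequencing can miss an organism that a targeted test detects. A confirmed cat carries chlamydial DNA, which does not by itself prove active infection, so she should describe it as DNA-positive. For the diversity comparison, she should leave unconfirmed cats among the controls with the disagreement recorded, and transfer to the positive group each cat whose third swab amplifies reproducibly beside clean blanks.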